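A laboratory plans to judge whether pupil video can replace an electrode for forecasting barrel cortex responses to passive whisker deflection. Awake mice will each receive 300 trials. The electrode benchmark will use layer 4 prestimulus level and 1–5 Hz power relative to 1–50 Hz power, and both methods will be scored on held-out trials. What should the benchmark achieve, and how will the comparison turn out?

Model answer. The reference method contains a constant chosen for a different regime. If such a constant excludes useful information, the reference falls short of its potential and flatters any rival.

The constant here is the 1–5 Hz band, adopted from anesthetized animals. It predicts less well during waking, probably because state differences then extend to higher frequencies. The benchmark should explain somewhere around 18% of variance. The camera's score cannot be foreseen, but a tie could wrongly suggest that the electrode is dispensable.

With a fitted band, the same electrode typically reaches about 27%, so that is the fair competitor. For every recording, the laboratory should search several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz, using five-fold cross-validation on 210 training trials. It should then score the tuned predictor and the camera on the same remaining 90 trials, stating the band used.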